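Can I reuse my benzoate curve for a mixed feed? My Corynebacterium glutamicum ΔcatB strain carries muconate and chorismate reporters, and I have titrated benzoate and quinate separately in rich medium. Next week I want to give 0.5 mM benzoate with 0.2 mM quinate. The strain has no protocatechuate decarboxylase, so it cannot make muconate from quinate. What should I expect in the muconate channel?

Most people would reuse the curve, but separate titrations miss interactions. Expect a higher signal. In this background, quinate gives no muconate signal alone, yet even 0.1 mM amplifies the benzoate response.

Measure mean fluorescence with neither compound, each alone and both, then calculate E = (F_both − F_quinate)/(F_benzoate − F_none). A value above 1, beyond the scatter of biological replicates, indicates enhancement. Repeat after deleting qsuB, which diverts quinate carbon to protocatechuate, and expect E near 1. No fold change is known to transfer between setups, so measure your own.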